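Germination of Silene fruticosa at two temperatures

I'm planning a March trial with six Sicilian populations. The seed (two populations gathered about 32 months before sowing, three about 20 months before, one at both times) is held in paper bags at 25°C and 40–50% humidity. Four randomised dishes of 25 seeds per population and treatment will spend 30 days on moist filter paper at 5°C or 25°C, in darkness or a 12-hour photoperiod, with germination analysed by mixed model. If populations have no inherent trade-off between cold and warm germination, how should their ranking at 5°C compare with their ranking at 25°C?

I start with what the two temperatures share. Each seed lot brings the same viability and general vigour to both, so without a trade-off, a good lot at 5°C should tend to be a good lot at 25°C.

But the populations also differ in harvest year and by twelve months of storage, and I need to ask whether that cancels. Storage at 25°C and moderate humidity permits ageing. If older lots simply contain more dead seed, they lose the same proportion at both temperatures, which makes the rankings more alike. To mimic a trade-off, harvest would have to affect cold and warm germination differently, by enough to exceed the gaps between populations.

After-ripening could do that, since it often widens the temperature range for germination, and the maternal season can alter initial dormancy. That would worry me if I were comparing fresh with year-old seed. Here even the youngest lots have had 20 months of warm, dry storage, so both ages should be largely through that change.

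I also wonder about the 30-day cutoff. Ageing slows germination, and a delay that costs nothing at 25°C could leave seeds uncounted at 5°C. That would not cancel, but deterioration severe enough to move a lot far down the cold ranking would probably hurt it at 25°C too. It seems more likely to swap close neighbours than reverse the order. The population collected twice gives me a direct, though limited, check if I keep its harvests separate and compare their temperature responses.

I therefore expect broadly similar rankings at 5°C and 25°C within each light regime, with no systematic reversal. The agreement may be weak if populations barely differ or all germinate nearly completely, and a consistently high rank may reflect seed lot quality as much as inherited performance.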